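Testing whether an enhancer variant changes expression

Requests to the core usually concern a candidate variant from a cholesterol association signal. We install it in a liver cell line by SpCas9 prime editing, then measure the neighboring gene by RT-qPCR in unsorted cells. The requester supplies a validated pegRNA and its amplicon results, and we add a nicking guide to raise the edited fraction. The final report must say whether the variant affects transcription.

1. Fix an indel ceiling beforehand. Enhancer indels can shift expression and be mistaken for the variant's effect.
2. Design against the variant allele, on the strand opposite the pegRNA protospacer. Conventional guides also recognize the starting allele, allowing paired nicks and more indels.
3. Accept both NGG and NAG after each 20-base protospacer. Suitable NGG sites are scarce, and weak NAG activity can still help.
4. Test variant-specific (PE3b) guides first, however close their nicks. Favor a created PAM or a variant within ten bases of the PAM, where discrimination is strongest. Keep conventional NGG guides 40–100 bases away as fallbacks.
5. Include untreated and pegRNA-only replicates in sequencing. NAG guides are little tested, and one base may distinguish alleles imperfectly.
6. Express editing as (treated − baseline)/(1 − baseline), counting only indel-free variant reads. Require a gain over the pegRNA alone to exclude inactive guides.
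7. Measure expression using the qualifying guide with the best editing-to-indel ratio under the ceiling, or no nick if none qualifies. This keeps the result interpretable.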